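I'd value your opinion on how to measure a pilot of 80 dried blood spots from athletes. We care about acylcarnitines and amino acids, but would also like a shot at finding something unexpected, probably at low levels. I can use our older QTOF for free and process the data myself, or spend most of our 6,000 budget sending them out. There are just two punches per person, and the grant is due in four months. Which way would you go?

I'd send one punch out for a quantitative amino acid and acylcarnitine panel and keep the second for discovery. That secures grant data, whereas an older QTOF may miss low-level unknowns and method development could eat your four months.

1. Get quotes now from a metabolomics core or newborn screening lab, asking for isotope-labeled internal standards and delivery within six weeks. Confirm that one punch suffices. Choose LC-MS/MS if isomers such as leucine and isoleucine matter.
2. Meanwhile, test the QTOF on volunteer spots. Start with a 3.2 mm punch in 100 µL of 80% methanol with labeled standards, shake for 30 minutes, and run HILIC in positive mode. If you use XCMS centWave, compare the default prefilter with prefilter = c(0, 0). Depending on your instrument's intensity scale, the default can discard weak ions, including adducts that help establish an unknown's mass.
3. If minor acylcarnitines show clearly and replicate CVs are below about 20%, run the second punches in random order, with blank paper extracts and a pooled QC every eight injections. Otherwise, spend what remains on outsourced untargeted analysis.

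If a core can do both analyses from one extract on a modern high-resolution instrument within your budget and deadline, take that and keep a spare punch. I'd only do everything in house if you already have a working method.

Store the punches at -80 °C with desiccant, since acylcarnitines degrade at room temperature. Reserve the last month for analysis and writing, and present unexpected features as leads.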